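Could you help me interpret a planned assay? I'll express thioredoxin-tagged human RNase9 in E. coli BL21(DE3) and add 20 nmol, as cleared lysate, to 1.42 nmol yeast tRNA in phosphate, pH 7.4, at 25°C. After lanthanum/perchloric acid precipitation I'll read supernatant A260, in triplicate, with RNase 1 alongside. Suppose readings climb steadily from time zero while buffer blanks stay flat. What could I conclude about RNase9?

A steady rise in acid-soluble A260 would mean that RNA is being cut into fragments too small to precipitate. The flat blanks would show that the tRNA is stable in your buffer, and RNase 1 would show that the assay works. Neither tells you which enzyme in the lysate is responsible.

That matters because cleared BL21(DE3) lysate contains the bacterium's own ribonucleases. RNase I in particular is released on lysis, needs no metal ions and readily degrades RNA at this pH. Could there be too little to register? Your 20 nmol of fusion protein is roughly 0.7 mg, so it will probably bring milligrams of host protein with it, against only about 35 µg of tRNA. With no purification step, that is ample extract to produce the whole signal. Ribosomal and other RNA in the lysate can also be digested and add to the reading. Triplicates would simply reproduce this background.

RNase9 also lacks key catalytic residues of the RNase A family, which makes host enzymes the more likely explanation from the outset.

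The essential comparison is lysate from cells expressing thioredoxin alone, grown, induced and processed identically and matched for host material. Include lysate without added tRNA as well. Because a small difference between two active lysates would be hard to interpret, it is better to purify the fusion, ideally from an RNase I-deficient strain, and assay it beside a mock purification. Any activity should then track with RNase9 through a further chromatography step and exceed that of the mock fractions.

As planned, you could conclude only that the lysate contains ribonuclease activity. You would expect the same rising curve if RNase9 were completely inactive, so it would not be evidence that RNase9 degrades RNA.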